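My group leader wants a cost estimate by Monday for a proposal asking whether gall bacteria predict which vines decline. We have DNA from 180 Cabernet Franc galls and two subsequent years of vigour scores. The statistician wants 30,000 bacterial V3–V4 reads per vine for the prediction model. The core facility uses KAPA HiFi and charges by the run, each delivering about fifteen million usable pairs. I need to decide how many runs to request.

Simple division says one run, but that treats every read as bacterial. With routine primers, chloroplast would take roughly four-fifths or more and starve the model of data.

I will cost a custom reverse primer whose 3′ end fits bacteria and mismatches chloroplast, after checking the host alignment and which phyla we would sacrifice. The essential budget line is a phosphorothioate bond linking its last two nucleotides. Without it, I must assume the core's proofreading enzyme will erase the mismatch, and my savings with it. Persuading them to use non-proofreading Taq would also serve.

The evidence does not all point one way, so I will also fund a small sequencing pilot of custom against routine primers. Until that shows chloroplast practically eliminated, I cannot count on the tentative 30–90% bacterial yield, with mitochondria supplying most of what is left.

Taking a bacterial fraction of 0.3 and a pooling margin of 1.5, each run holds 15,000,000 × 0.3 / (30,000 × 1.5) = 100 samples. I will request two runs, conditional on the pilot, and recalculate from its lowest bacterial fraction.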